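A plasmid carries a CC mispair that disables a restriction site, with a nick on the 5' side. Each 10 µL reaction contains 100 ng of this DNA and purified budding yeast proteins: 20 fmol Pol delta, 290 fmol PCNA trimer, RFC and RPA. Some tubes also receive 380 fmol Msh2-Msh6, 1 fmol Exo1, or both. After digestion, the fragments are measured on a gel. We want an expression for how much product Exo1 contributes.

Start from the two ways the site can be restored. Pol delta can displace the nicked strand and copy past the mispair, giving flap-bearing product D. Alternatively, the old strand can be removed and replaced, giving mature product M. Total cut DNA is Y = D + M.

Without Msh2-Msh6 or nuclease, Y(core) = D0. Subtracting this from the complete reaction assumes that D stays at D0. However, Msh2-Msh6 suppresses displacement through its interaction with PCNA, even without binding the mispair. Competition for PCNA is a plausible but unproven explanation.

Therefore write Y(core + Msh2-Msh6) = s × D0, where s is the surviving fraction. It depends on R = moles of Msh2-Msh6 / moles of PCNA trimer. Expect s near zero at R of about 1.3, with partial suppression around 0.4 to 0.8. Here R = 380/290, or about 1.3.

The reaction that differs from the complete one only by Exo1 is this suppressed one, so:

Exo1-dependent product = Y(complete) − Y(core + Msh2-Msh6).

Subtracting the core instead understates the answer by (1 − s) × D0, nearly the whole core signal. The procedure follows.

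1. Run the core alone, with Msh2-Msh6, with Exo1, and with both. Expect yield to collapse with Msh2-Msh6 and recover when Exo1 joins it. Measure D0, since it need not equal the complete yield.
2. Apply the formula. There is no need to lower Pol delta.
3. Report Y and M separately. A flap slows one fragment, whereas mature product gives both expected sizes.
4. Verify the low lane by raising PCNA above Msh2-Msh6 or reducing Msh2-Msh6. Product should return.
5. Test recognition separately, using a mispair-binding mutant in the complete reaction, because neither suppression nor normal mobility proves it.

These ratios come from purified yeast proteins on a CC mispair, so titrate R yourself. Excess PCNA weakens the dip, and none is expected with Pol epsilon or too little Pol delta to give background.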